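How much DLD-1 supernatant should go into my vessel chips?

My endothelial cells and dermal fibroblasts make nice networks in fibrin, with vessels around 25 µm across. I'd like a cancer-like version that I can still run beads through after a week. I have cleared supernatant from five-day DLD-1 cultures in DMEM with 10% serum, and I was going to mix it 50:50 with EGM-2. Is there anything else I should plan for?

Best answer: Cut the supernatant to about a third of the feed. At 50:50, vessels tend to carry on branching and dilating, and you can't count on getting beads through. Stronger mixes do boost markers such as αvβ3, but staining won't tell you whether the lumens connect.

Give full EGM-2 on the first day, then leave out VEGF and FGF, in your controls too. Two days after seeding, switch to 4 mL fresh medium per 2 mL supernatant. Make the remaining supplements 1.5 times normal in the fresh part so they end up undiluted.

That dose is known to work with early withdrawal. Some labs' plain networks perfuse well on full supplements, though, so try both schedules, each with and without supernatant.

Judge everything with 70 kDa dextran on day seven. Don't panic over a little fragmentation around day five, but dilute further if the gel lifts or dye won't cross. The cutoff is only a qualitative guide from one colorectal line, so include a weaker mix and a matching cell-free DMEM and serum control.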